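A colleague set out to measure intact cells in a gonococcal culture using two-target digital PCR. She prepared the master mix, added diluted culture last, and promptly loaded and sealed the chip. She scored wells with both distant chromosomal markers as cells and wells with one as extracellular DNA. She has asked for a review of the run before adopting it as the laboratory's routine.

The weak point is the time the bacteria spent in the reaction tube. Gonococci lyse in alkaline conditions, including PCR reagents, so some of her extracellular DNA may have been inside cells when she sampled them. Adding culture last limited that interval but did not eliminate it. Undercounting is the expected result, although long fragments bearing both markers can pass as cells. This run alone cannot reveal the net error.

She should repeat it with the bacteria partitioned before any reagent reaches them, so that a ruptured cell's markers stay in the same well.

This requires a chip that can be filled in stages, such as one with suction-loaded dead-end wells. For about 2,000 wells holding 12 µL, she should dilute the culture in fresh Graver-Wade medium and load just 2.5 µL, carrying roughly 250 colony-forming units, or about 0.1 per well. She should follow it with 8 µL of cell-free mix that includes 5 µL of 2x master mix, apply oil without delay, and cycle after an initial 10 minutes at 95°C.

Her scoring also needs a coincidence correction. If qA and qB are the proportions of wells missing each marker and q0 is the proportion missing both, cells per well equals ln[q0/(qA × qB)]. That value times the well count and dilution factor, divided by the suspension volume in those wells, is the concentration.

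Before adoption, she should compare serial dilutions with colony counts and assay supernatant prepared at 1,000 × g for 15 minutes. Natural autolysis will contribute some singles to both supernatant and suspension, but an excess in the suspension suggests handling damage. Doubles should be scarce in the supernatant.

A parallel premixed chip will measure her original bias, whose size is not established. If her chips fill completely in one pass, she should replace them or validate rapid premixing over several hold times.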